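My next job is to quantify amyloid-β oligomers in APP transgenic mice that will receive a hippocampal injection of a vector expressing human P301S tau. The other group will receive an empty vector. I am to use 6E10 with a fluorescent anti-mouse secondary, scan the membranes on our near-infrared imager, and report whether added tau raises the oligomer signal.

Only one group gets human tau, which matters here. PS19 hippocampus has human tau without human APP, yet shows a 55 kDa band on 6E10 blots. I should check for it with vector-delivered tau too, since it could mimic an increase. Tau binding by 6E10 is likely but unconfirmed, and the secondary might be seeing mouse IgG. Fluorescence would solve neither problem. I'll box each band separately and omit that one from my totals. Before ever including it, I'll require tau-only lysate, a secondary-only membrane and confirmation with an end-specific amyloid-β antibody.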